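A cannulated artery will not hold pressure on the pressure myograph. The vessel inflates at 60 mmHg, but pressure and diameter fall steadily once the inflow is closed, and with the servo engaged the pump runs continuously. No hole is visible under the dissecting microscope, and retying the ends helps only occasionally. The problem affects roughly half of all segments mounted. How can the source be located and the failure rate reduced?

The likeliest source is a tiny side branch cut flush with the wall. These are often invisible, and would explain why only some segments leak and retying rarely helps. Next come a tear from the cannula tip or forceps, a poorly sealed tie, and a leaking fitting.

First exclude the rig by joining the cannulas with tubing, pressurizing to 60 mmHg and closing the inflow. If pressure falls, clamp successive sections to find the faulty connection. If it holds, mount a vessel, fill it with buffer containing a little Evans blue and watch where dye escapes. Alternatively, tie off the vessel progressively from the distal end: pressure holds once the leak is excluded. A leak near an end can be cured by advancing the cannula and tying beyond it. A central branch can be tied with a single strand teased from suture, but replacing the segment is usually quicker.

To reduce failures, choose unbranched stretches, cut fat away without pulling, and leave visible stubs on any branches. Handle only the ends, use smooth, fire-polished cannulas matched to the lumen, and place two ties on each. Keep spare segments in cold buffer.

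Test every vessel before equilibration, accepting a loss of no more than 1 to 2 mmHg over a minute or so. Do not let the servo mask a leak, because the resulting flow can alter tone.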